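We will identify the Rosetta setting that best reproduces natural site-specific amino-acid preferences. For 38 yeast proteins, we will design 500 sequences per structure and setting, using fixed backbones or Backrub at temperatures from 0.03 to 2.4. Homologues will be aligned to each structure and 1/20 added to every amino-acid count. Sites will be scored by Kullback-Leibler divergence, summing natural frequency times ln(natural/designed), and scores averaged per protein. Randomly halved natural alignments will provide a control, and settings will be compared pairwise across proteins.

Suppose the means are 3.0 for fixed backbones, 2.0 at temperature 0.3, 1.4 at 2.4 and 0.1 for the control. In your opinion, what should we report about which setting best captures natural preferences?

My first thought is that temperature 2.4 has the lowest divergence, but I need to ask what earns a low score. This measure works well for comparing reasonably broad profiles, such as two samples of a natural family, where both contain all the common residues. Rosetta designs lack that property. Optimizing on a fixed backbone often gives nearly the same residue in all 500 sequences.

An amino acid that is never designed gets a frequency of 0.05/501, about 0.0001. If its natural frequency is 0.2, it alone contributes about 1.5 to the score. Missing a natural residue is thus punished heavily, while spreading probability over unsuitable ones costs much less. Hotter Backrub ensembles diversify the sequences, so they can improve the score even while losing site-specific information.

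Is that effect large enough here? A profile assigning 5% to every amino acid scores ln 20, or 3.0, minus the natural site entropy. If that entropy averages roughly 1.2 to 1.8, which is plausible for diverse homologues, this uninformative profile scores about 1.2 to 1.8. It would beat both fixed backbones and temperature 0.3, and roughly match 2.4. The halved alignments only show the sampling floor, and pairwise tests would simply confirm a bias shared across proteins.

I would report that 2.4 gives the lowest divergence among these settings, but that this does not show it best captures natural preferences. Much of its advantage probably comes from flatter distributions, and it may be little better than knowing nothing about the site. Before naming a winner, I would score uniform, background-composition and site-shuffled profiles, compare designed with natural entropies, and check amino-acid rank agreement at each site. I would also smooth each setting's profiles to matched entropy and rescore them. An intermediate temperature could well win, but these means cannot establish that.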